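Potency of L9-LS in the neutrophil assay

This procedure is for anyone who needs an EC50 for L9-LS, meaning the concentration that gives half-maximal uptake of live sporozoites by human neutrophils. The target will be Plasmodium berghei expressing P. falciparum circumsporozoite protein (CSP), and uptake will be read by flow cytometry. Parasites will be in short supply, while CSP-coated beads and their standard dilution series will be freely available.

1. Plan around 5 ng/mL, and do not copy the bead series. Bead uptake is clear above 1 µg/mL and largely absent below 100 ng/mL, whereas these sporozoites are taken up robustly at 5 ng/mL. A bead-based series could miss the whole rising part of the curve, leaving the EC50 undetermined.

2. Prepare matched N297G wells. This Fc-silent antibody opsonizes normally but drives no uptake, so a working assay must clearly exceed it.

3. Spin 10,000 sporozoites with antibody at 2,500 g for 7 minutes, then shake for 25 minutes at 37°C. Add 10,000 neutrophils without washing, spin at 2,500 g for 5 minutes, and incubate for 25 minutes more. Follow this exactly, because the low-dose response may owe as much to handling as to the parasite's surface.

4. Before a full titration, put both beads and sporozoites through step 3 at 0, 5, 100 and 1,000 ng/mL, including N297G. Match donor, volume and target count so that only the target differs. This checks the range at little cost in parasites.

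5. Monitor viability at the upper doses. L9-LS kills sporozoites robustly at 10 µg/mL, so high-dose wells may no longer measure uptake of live targets.

6. Read the pilot. If both targets respond at 5 ng/mL, handling is the suspected cause of the usual gap and must stay constant between runs. If parasites respond only at higher doses, shift the series upward.

7. If parasites respond at 5 ng/mL, try fivefold steps from 125 to 0.04 ng/mL, and retain 1 µg/mL as a bead-active point. This range is provisional, since both midpoint and plateau could fall on either side of 5 ng/mL.

8. Fit a four-parameter logistic curve to uptake against log concentration. Report the EC50 only if the data define both baseline and plateau. Otherwise, extend the series toward the missing end and repeat.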